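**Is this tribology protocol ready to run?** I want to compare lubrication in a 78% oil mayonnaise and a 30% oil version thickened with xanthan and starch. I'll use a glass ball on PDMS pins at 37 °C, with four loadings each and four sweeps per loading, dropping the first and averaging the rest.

**Best answer:** You are letting one mean speak for measurements with different histories. That hides anything peculiar to one of them. Geneticists meet this when they fit one selection value to several related lineages: one lineage dominates, and weakened selection in another goes unseen.

Your sweeps are those lineages. Each works the mayonnaise further, and friction can drop more in thickened recipes, probably because they must break down before forming an oil film. The full-fat advantage may be almost gone by sweep 2, so you could wrongly report equal lubrication.

Change the analysis before you start. Retain sweep 1, which represents the nearly intact product, and average only sweeps with the same number across your four loadings. Rest every sample five minutes before each sweep so that their histories match, and compare the recipes sweep by sweep.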